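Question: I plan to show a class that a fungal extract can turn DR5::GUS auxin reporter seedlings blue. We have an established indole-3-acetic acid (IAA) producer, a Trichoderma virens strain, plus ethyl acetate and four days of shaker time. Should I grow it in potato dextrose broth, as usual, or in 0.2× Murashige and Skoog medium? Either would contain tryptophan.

Best answer: Relying on a strain's reputation can be risky, because what an organism makes in one setting needn't appear in another. Trichoderma producers can give no detectable IAA in dilute plant medium, for unknown reasons, and another metabolite can mimic it by position on a chromatography plate. People can then wrongly credit root branching to fungal auxin.

Those errors require carrying a result across media or naming a compound from its position. You only want an active extract, which you'll test directly, and rich broth with tryptophan is where established producers do deliver one.

Use the broth. Grow for 48 hours, then give another 48 in fresh broth with 10 mM tryptophan. Acidify the filtrate to pH 3, extract in darkness, dry and redissolve. Treat seedlings for 24 hours beside your usual controls, then stain.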